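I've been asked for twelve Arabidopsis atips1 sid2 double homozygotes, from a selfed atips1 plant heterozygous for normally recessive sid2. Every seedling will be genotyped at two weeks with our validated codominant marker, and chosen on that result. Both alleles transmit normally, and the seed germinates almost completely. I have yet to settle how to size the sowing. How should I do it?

Poor germination would be the first concern, but this seed removes it.

I am planning around a supposedly recessive suppressor, and dominance can shift with the trait, perhaps when one gene copy supplies too little signal. Indeed, a single defective SID2 copy keeps atips1 clean. That gives three clean plants per lesioned one, and misleads anyone choosing double mutants by eye.

My selection never uses appearance, though. The heterozygotes may well be suppressed, but the marker still identifies them, and a quarter of the seedlings will be double homozygotes either way.

The ordinary calculation stands. Eighty seedlings give 20 on average, and about twelve at two standard deviations below that. I'll raise 80 and keep the homozygotes.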